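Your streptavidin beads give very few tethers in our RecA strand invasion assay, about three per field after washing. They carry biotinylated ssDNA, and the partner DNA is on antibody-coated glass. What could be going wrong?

The first suspect is a weak attachment at one end, most often the antibody surface, though low pairing yield looks the same. One control separates them: run a duplex carrying both biotin and your surface label, without RecA, using the same beads and glass. At around 100 pM to 1 nM, it should give tens of tethers per field.

If that also fails, recoat with fresh antibody at about 20 µg/mL before blocking. If it still fails, try fresh beads, washed three times, and a biotin-free blocker rather than milk.

If the control works, check the ssDNA loading by measuring its depletion from the supernatant. Free biotin or leftover biotinylated primer competes for streptavidin, so purify the DNA, and wash away unbound strands, which compete for the target.

With loading confirmed, look at the reaction. The anchored strand must be complementary to the bead's ssDNA, or complete exchange releases the bead. Blunt targets of a few hundred base pairs can react poorly in force-free assays. If yours is one, try pH 6.5 to favour RecA nucleation, or expose 35 to 40 complementary nucleotides at each end of the anchored strand. Tails probably ease invasion but may also anneal, so include a no-RecA control. Then try preforming filaments with 1 to 2 µM RecA and 1 mM ATPγS for ten minutes at 37 °C, pairing in 10 mM magnesium alongside an unrelated-sequence control. Improvement with ATPγS suggests your filaments were disassembling with ATP.

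Count before and after a slow wash too, since flow can strip good tethers. If yields stay low, form the joints in solution and capture them afterwards, or send us the control counts and bead lot number.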